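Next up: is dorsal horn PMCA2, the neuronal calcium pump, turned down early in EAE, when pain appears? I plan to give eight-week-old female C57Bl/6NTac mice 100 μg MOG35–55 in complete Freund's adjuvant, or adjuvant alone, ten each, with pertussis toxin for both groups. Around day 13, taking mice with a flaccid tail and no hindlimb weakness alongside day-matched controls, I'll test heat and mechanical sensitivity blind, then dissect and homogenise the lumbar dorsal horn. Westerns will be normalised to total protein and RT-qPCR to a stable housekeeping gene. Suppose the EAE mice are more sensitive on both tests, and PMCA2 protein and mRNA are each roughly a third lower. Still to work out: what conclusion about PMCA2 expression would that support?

The result would support the conclusion that PMCA2 expression in the lumbar dorsal horn is reduced by about a third early in EAE, at a stage when these female mice are hypersensitive to heat and touch. This assumes the differences are clear against the variation among the ten mice in each group.

Protein and mRNA fall together, measured by separate methods with separate normalisers, so a quirk of one assay is an unlikely explanation. Their agreement suggests that less transcript contributes to the loss of protein, although it does not distinguish reduced transcription from faster mRNA decay. Both groups receive adjuvant and pertussis toxin and are sampled on matched days, so the difference can be attributed to the MOG-driven disease. Blind testing before hindlimb weakness also makes the withdrawal responses interpretable.

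Since PMCA2 is neuronal and the samples are homogenates, could incoming immune cells simply be diluting it? To lower the signal by a third through dilution alone, they would have to add roughly 50% to both the total protein and the reference transcript in the sample. That is implausible in dorsal horn at the flaccid-tail stage, when infiltrates lie mainly in the meninges and white matter. Loss of a third of the dorsal horn neurons this early is similarly unlikely. Lower expression is the reasonable reading.

The finding places the reduction at the same stage as the hypersensitivity. A lower pump level could slow calcium clearance and make dorsal horn neurons more excitable, but whether it causes the pain is a separate question, which restoring PMCA2 would address. For the question asked here, the answer is yes: dorsal horn PMCA2 is down at both the mRNA and protein levels in early EAE.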